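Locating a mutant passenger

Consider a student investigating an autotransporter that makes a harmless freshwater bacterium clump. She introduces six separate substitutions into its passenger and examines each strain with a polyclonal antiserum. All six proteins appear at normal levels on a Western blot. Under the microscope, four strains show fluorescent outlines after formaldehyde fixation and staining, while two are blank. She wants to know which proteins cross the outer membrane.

Staining of intact cells is good evidence that four are exported. The other two are simply undetected. A serum may recognize many epitopes on denatured protein but few on the folded, fixed passenger. One substitution can apparently rearrange enough structure to hide those few while preserving export and function. Blank cells therefore require tests independent of those epitopes, all performed in one strain background.

Begin with protease shaving. Add 20 µg/mL proteinase K to intact, unfixed cells at 10^9 cells/mL and 37°C. Find an incubation time that eliminates wild-type passenger without affecting a protease-sensitive periplasmic control. Stop digestion and blot next to untreated cells. The original antiserum is suitable because these samples are denatured.

Next, place a triple FLAG tag near the C terminus of wild-type and mutant passengers, away from the substitutions. Verify unchanged expression, then co-stain intact cells for tag and passenger alongside untagged and export-defective controls. Tag signal alone reveals surface protein with hidden epitopes.

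If the passenger is normally shed, blot filtered, precipitated supernatant. Correctly cleaved protein without lysis supports export. Empty medium is uninformative for passengers that normally remain attached.

Any of these tests can show export, although two are preferable. Declare a defect only when an expressed passenger resists shaving and shows neither surface tag nor release. Confirm that it is digested in permeabilized cells, because an altered fold can itself resist protease. Leave contradictions unresolved.

To investigate an exported but blank mutant, compare its limited proteolysis time course with wild type on tag blots. Different fragments suggest and roughly locate a conformational change. Run shed passenger on native gels with and without 10 mM DTT, since SDS gels can miss small disulfide loops. Differences persisting after release implicate the protein itself rather than lipopolysaccharide masking.

These checks matter because the evidence for this effect is narrow and qualitative. Its mechanism is inferred, and its frequency is unknown.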